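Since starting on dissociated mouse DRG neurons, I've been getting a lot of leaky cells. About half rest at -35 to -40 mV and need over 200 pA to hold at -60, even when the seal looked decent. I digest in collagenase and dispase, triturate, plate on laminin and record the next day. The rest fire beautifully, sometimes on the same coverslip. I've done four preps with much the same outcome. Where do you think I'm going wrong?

My best bet is damage during trituration. Healthy neighbours on the same coverslip argue against your solutions or culture conditions. I'd consider these causes in order:

1. The ganglia may be underdigested, making you triturate too hard. Trim the roots and digest until about ten slow passes through fire-polished, BSA-coated pipettes release cells. Collect the supernatant between rounds so that freed neurons escape further shearing. If the ganglia already fall apart at a touch, shorten digestion instead.
2. The seal may be failing at break-in. Your numbers suggest roughly 100 MΩ, which is low for a small neuron. Insist on over 1 GΩ, avoid cells wrapped in satellite glia, and use brief, gentle suction.
3. You may be picking injured cells. Choose smooth, phase-bright ones and log diameter, since large neurons are more easily damaged. They normally need more holding current, but shouldn't rest at -35 mV.

Next prep, split the digest between gentle and usual trituration, and read the resting potential immediately after break-in. Improvement in the gentle half implicates dissociation, while cells that start near -60 mV and then collapse implicate the recording, in which case try perforated patch.

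If gentler handling isn't enough, try a 20 minute papain step before the collagenase and dispase, and spin through 15% BSA to clear debris.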